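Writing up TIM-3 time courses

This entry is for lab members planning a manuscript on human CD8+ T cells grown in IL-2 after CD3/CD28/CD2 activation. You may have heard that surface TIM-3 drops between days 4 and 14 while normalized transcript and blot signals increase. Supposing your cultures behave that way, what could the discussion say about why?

1. Name each quantity. Specify surface fluorescence, mRNA per 18S rRNA and protein per actin, because the bare word "expression" conceals their opposite directions.
2. Give total protein per cell from lanes loaded with equal cell numbers, using the same harvests as for flow. This matters most, because a rise found only in the actin ratio must be attributed to normalization.
3. State that surface staining misses more TIM-3 in late effectors because a greater share is intracellular. Confocal images of fixed, permeabilized cells let you show that pool in your own material.
4. Avoid claiming that location accounts for the full discrepancy, because the assays also differ in antibody, protein state and normalization.
5. Offer shrinkage only as a possibility. Smaller cells with less actin could give both weaker surface signals and higher blot ratios, so include forward scatter as a size guide.
6. Conclude with separate statements about surface and total TIM-3, so that nobody mistakes reduced antibody access for reduced protein content.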